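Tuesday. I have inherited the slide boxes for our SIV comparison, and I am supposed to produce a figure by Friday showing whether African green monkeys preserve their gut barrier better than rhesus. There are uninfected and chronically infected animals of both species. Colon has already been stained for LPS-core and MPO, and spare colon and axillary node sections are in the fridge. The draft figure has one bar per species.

Those bars could point backwards. Even uninfected green monkeys have plenty of LPS and MPO in the lamina propria, overlapping some infected rhesus, without having a broken lining. Bar height therefore won't rank barriers.

I need four groups, with individual animals visible, so I can see how far infection moves each species from its own starting level. I'll use the spare colon for claudin-3, scoring the percentage of epithelial length damaged, and the nodes for LPS. If colonic staining is high but unchanged, with continuous epithelium and clean nodes, I'll call it containment.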